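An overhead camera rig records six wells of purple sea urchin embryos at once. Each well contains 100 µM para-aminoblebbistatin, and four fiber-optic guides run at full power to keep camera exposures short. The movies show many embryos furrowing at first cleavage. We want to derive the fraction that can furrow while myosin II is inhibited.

Take that fraction from treated siblings kept dark at the same temperature and fixed under dim light. Although this drug is called photostable, 5–7 minutes of intense white light can release its block without washout.

Suppose a fraction d furrows in darkness, and illumination releases a fraction r of the remainder. The camera then records

f = d + r(1 − d).

Thus f overestimates d whenever release occurs, and the movies alone cannot separate the terms. Since r has no established value, measure d directly at matching ages.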